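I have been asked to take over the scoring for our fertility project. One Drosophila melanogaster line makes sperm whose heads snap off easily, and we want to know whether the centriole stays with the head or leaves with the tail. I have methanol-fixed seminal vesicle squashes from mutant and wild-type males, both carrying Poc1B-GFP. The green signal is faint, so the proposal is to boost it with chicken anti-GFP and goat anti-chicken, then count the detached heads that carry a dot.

Normally I would boost the GFP just as proposed, but goat anti-chicken is an IgG, and most goat and donkey IgG conjugates label the nuclear base of mature fly sperm on their own. I could score a dot on a head that has lost its centriole. Ordering the donkey version would probably change nothing.

So I need a stain free of whole mammalian IgG. An anti-IgY VHH nanobody would do, if I can get one. Otherwise I will label the chicken IgY myself: 2 mg/mL carrier-free antibody in 0.1 M bicarbonate at pH 8.3, a tenfold molar excess of NHS-ester dye for one hour, then desalting. It will be dimmer without a secondary.

Before counting, I will stain mature sperm of both genotypes with nonimmune IgY matched for dye load and concentration, keeping incubation and exposure identical. The nuclear base must be blank in that channel. Spermatocytes cannot stand in, since they can look clean with a reagent that sticks to sperm. Few IgY reagents have been checked here, and clean direct labeling is only an inference, so that slide decides whether I proceed.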